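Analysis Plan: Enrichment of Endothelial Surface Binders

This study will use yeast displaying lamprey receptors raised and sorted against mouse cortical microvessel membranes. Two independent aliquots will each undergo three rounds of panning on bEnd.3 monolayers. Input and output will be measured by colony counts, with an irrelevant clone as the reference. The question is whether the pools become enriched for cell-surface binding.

Output colonies come from yeast retained by anything in the well, so exceeding the reference clone cannot establish a preference for cells. Pools of this kind can initially favor decellularized matrix about threefold.

Every round, including the first, will therefore start on dextran sulfate-treated, enzyme-free decellularized bEnd.3 matrix, with unbound yeast passed immediately to live cells. Gains will be attributed to the whole procedure, because subtraction's separate contribution is undetermined. We will calculate recovered divided by applied yeast for each substrate and report the cell-to-matrix ratio by round as the primary outcome.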